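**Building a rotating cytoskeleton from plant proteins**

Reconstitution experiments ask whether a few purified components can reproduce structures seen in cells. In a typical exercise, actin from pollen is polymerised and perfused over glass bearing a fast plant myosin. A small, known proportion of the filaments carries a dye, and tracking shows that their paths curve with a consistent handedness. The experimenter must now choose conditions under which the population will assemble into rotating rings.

Ring yield falls with crowding long before the surface is saturated. Filaments must collide, but they must also leave the streams oriented by perfusion, which excess actin apparently stabilises. Generous loading thus produces fewer, later rings, even with prolonged observation.

Work near the beginning of collective motion, at approximately 15 filaments/µm², and allow about ten minutes after ATP addition. Density equals N/(Af), where N dyed filaments occupy area A and f is the dyed proportion. This starting value is not established for every preparation: reduce it if streams endure, and increase it if filaments circle separately.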